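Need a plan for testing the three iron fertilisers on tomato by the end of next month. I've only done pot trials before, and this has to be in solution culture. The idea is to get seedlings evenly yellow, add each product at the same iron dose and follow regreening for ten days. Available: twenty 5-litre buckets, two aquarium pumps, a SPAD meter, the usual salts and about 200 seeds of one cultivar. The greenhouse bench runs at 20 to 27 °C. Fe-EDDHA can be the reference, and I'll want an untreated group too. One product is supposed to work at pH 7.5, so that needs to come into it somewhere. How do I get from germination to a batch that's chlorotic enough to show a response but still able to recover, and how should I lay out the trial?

Raise the seedlings on a little iron, withdraw it, then test everything at pH 7.5. Use five treatments (three products, Fe-EDDHA and untreated) with four buckets each. Allow five weeks, so sow now.

- Sow about 120 seeds in rinsed perlite. Around day 10, move them to aerated, lightproof buckets of half-strength Hoagland with 10 µM Fe-EDTA at pH 6.
- Around day 17, rinse the roots and switch to iron-free solution at pH 7.5, buffered with about 2 mM sodium bicarbonate. Check and adjust pH daily.
- Expect yellowing in 5 to 10 days. Treat when young leaves read roughly SPAD 15 to 20, since white or necrotic leaves recover poorly.
- Keep three matched plants per bucket and randomise treatments within four blocks, with each pump supplying two whole blocks.
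- Add each product at 10 µM iron in fresh solution, renewing on day five.
- Read the same tagged young leaves every two days, and record new growth and shoot dry weight on day ten. Analyse SPAD gain using bucket means.

If you also need to know how the products perform under easier conditions, repeat at pH 6 with the spare seed, as splitting this run leaves only two replicates. Keep the iron stocks dark, because some chelates break down in light.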